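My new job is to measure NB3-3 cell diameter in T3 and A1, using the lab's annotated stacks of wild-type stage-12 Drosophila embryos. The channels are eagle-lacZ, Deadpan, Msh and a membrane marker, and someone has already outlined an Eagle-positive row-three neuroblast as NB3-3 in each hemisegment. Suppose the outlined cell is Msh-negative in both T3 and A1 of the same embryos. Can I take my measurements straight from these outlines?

Comparisons like this go wrong when thoracic NB3-3 is chosen by its abdominal grid position. That place is held in the thorax by a fifth Eagle-positive neuroblast, absent from the abdominal set of four, and NB3-3 lies just lateral to it. The extra cell expresses Msh, so the giveaway would be an outlined cell that is Msh-positive only in T3.

Ours lacks Msh in both segments, as NB3-3 should. The annotation therefore already pairs the right cells. I'll keep the outlines as they are and measure the diameters.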